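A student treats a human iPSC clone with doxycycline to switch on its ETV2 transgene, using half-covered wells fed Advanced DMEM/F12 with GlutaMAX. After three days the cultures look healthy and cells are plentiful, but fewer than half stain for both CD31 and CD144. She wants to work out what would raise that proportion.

The measured proportion arises from both conversion and survival, and medium can influence each. Plentiful cells therefore need not mean pure cells. Advanced DMEM/F12 contains insulin, which lowers purity during ETV2 induction, so she should substitute plain DMEM/F12 with only 1 µg/mL doxycycline for those three days. That choice costs cells, so it follows that she should start nearly confluent, seeding 100,000–300,000 cells/cm², and expand afterward in endothelial medium. Purity can exceed nine tenths, but experience across labs is mixed, so she should compare both media by flow cytometry.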